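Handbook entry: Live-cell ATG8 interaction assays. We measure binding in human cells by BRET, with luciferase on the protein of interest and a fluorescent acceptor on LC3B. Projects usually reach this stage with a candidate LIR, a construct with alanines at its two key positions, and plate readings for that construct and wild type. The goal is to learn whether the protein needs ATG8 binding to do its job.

Labeling a construct "nonbinding" from LC3B wells alone can make an ATG8-dependent protein look independent, because other paralogs may still bind it and sustain function.

1. Clone a deletion of positions −1 through +8 (the aromatic residue is 0) beside the alanine construct, because the C-terminal flank may preserve contact. Spare localization signals. For motifs inside folded domains, perturb the ATG8s instead.
2. **Read wild type and both mutants against LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2.** No single paralog speaks for the rest.
3. Subtract donor-only background, include free acceptor, and match acceptor-to-donor ratios, because expression affects BRET.
4. Accept only mutants that lose most binding to every wild-type partner and retain normal levels, location and turnover. Confirm by pull-down, since deletions can alter tag geometry.
5. Assay both mutants for function and knock down paralogs singly, because deletions can break unrelated activities. A relevant knockdown should hurt wild type more.

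These boundaries derive from a single protein and may not transfer. Keep the alanine construct whenever it clears the whole plate.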